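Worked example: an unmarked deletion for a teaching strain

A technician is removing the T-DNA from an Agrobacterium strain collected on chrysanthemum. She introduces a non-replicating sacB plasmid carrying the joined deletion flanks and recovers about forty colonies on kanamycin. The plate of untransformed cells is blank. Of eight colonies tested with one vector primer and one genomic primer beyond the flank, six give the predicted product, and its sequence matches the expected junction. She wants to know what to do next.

She should proceed with ordinary sucrose counterselection. Some Agrobacterium strains give no first crossover with a suicide vector, and those call for a replicating donor with separate cassette and backbone markers. Her sequenced junctions show that integration has already occurred, so rebuilding would only add work and an FRT scar.

She should grow a few verified integrants without antibiotics, plate on sucrose and identify kanamycin-sensitive survivors. Because the second crossover can also restore the original locus, she should find the deletions by PCR with primers outside both flanks and confirm them by sequencing.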